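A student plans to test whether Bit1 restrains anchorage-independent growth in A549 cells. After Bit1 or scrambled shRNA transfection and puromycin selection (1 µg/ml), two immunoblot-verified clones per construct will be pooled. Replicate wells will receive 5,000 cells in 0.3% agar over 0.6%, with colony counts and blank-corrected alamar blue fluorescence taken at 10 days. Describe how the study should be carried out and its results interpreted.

Your signal starts with the selected clones, which carry their own growth habits along with the shRNA. Pooling two only partly averages these out, so a faster pool could pass for a more anchorage-independent one. Over roughly five to seven doublings, a 5% difference in growth rate gives about 1.2-fold more cells, while a twofold difference needs a rate about 15 to 20% higher. Small clonal differences are likely, but one that large would be obvious in ordinary culture. Colony number is also less sensitive than total cell mass, provided most colonies clear the size cutoff.

Next, the cells enter the agar, where they can die, stay single or form colonies. Clumps would mimic colonies, and cells reaching plastic would grow attached, but a single-cell suspension and an intact 0.6% base prevent both. Counting then leaves out single cells and small clusters, whereas alamar blue includes everything alive. The dye diffuses readily through agar and becomes fluorescent resorufin, which can be reduced further to a nonfluorescent product on long incubation. Bit1 is mitochondrial, so knockdown could conceivably alter dye reduction per cell, but that would not produce extra visible colonies.

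The study can go ahead on this design. Confirm knockdown in the pools at plating, seed 5,000 single cells in agar cooled to about 37 to 40°C, keep the wells fed, and follow the same pools on plastic alongside. At day 10, count colonies above a fixed diameter, such as 50 µm, then read fluorescence within its linear range against cell-free agar blanks. A549 cells already grow in agar, so expect control colonies. More colonies and higher fluorescence after knockdown, with similar attached growth, would support Bit1 restraining anchorage-independent growth, and a second hairpin or rescue would secure the attribution. A matching gain on plastic would suggest general proliferation, while no difference would mean no detectable restraint at this level of knockdown.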